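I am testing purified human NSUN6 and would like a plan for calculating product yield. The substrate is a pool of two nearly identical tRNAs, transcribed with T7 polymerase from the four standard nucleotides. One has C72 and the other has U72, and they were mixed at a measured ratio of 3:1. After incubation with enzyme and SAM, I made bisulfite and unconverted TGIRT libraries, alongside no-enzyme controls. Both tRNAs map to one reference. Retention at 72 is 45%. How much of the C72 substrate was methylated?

You can use the ordinary dilution correction. It becomes misleading with cellular tRNA when U-encoding members carry a modification, such as acp3U in the D-loop, that TGIRT often reads as C. Your RNA was made from standard nucleotides and exposed only to a purified cytosine methyltransferase. Its U72 is plain uridine and will read as T, apart from ordinary sequencing error.

1. Process all libraries with the same quality filters, using conversion-aware alignment for the bisulfite reads. Position 72 is near the 3′ end, so make sure adapter trimming preserves it.

2. Establish f, the share of molecules carrying C72. Your mixing ratio gives 0.75. Check that the unconverted library agrees, since the two transcripts might be recovered unequally. If they are, use the share observed in that library.

3. Examine the no-enzyme bisulfite control. Retention at 72 should be close to zero. The acceptor stem can resist conversion when it stays paired, so substantial retention here, or runs of unconverted neighbouring cytosines, would call for repeating the treatment with better denaturation.

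4. Calculate R = C/(C+T) at position 72 for each enzyme reaction. Keep the read counts so that poorly covered samples are easy to recognise.

5. With negligible background, calculate the methylated fraction as m = R/f. Your figures give 0.45/0.75 = 0.60. Raw retention understates the yield because a quarter of the pool has no cytosine to methylate at that position.

6. Repeat the calculation for independent reactions and report their mean and spread, together with f and the control's conversion rate.

If the controls are clean, report that about 60% of the C72 substrate was methylated under your incubation conditions. Position 72 is the established target of NSUN6, so enzyme-dependent retention there supports the usual interpretation as m5C.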